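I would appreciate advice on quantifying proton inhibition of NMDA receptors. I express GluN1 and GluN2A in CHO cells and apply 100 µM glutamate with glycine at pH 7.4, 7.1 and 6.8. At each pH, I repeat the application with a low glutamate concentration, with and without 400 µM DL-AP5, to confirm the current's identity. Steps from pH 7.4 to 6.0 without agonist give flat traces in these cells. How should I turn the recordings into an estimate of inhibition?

You can use ordinary within-cell normalization. Glutamate and DL-AP5 complicate recordings in this pH range when the membrane also contains ASIC1a, because glutamate and L-AP5 both enhance that channel's response to mild acid. In neurons, that would be a reason to use D-AP5 and include ASIC blockade. Your flat traces at pH 6.0 show that there is no functional ASIC current to enhance, as is usual for CHO cells. The racemate is suitable here.

First, subtract the holding current just before each application, and measure the response over a consistent time window. Next, calculate inhibition for each cell as 1 − I(test pH)/I(pH 7.4), using the 100 µM glutamate responses. Bracket the acidic applications with pH 7.4 responses and use their average as the denominator, so that rundown does not pass for inhibition.

Keep voltage and glycine constant, check the pH of the finished solutions, and control trace zinc, which inhibits GluN2A receptors. Then report mean inhibition and its uncertainty at each pH, taking block by AP5 as the usual confirmation of identity.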